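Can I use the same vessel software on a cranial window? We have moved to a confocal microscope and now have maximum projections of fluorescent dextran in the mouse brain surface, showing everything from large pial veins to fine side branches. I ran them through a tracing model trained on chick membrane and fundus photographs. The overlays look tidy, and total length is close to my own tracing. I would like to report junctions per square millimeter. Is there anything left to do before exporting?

Yes, zoom in on your largest pial veins first. A model trained on other images can trace one wide vessel as a mesh of small ones. Each false link adds junctions but little length, so matching lengths and tidy overlays cannot validate your count.

Choose regions containing the widest veins in each group, plus a fine-vessel region. Decide whether capillaries count, and have one person mark junctions with the overlay hidden. Then turn it on. Each vein should have one centerline, and each real fork one marker. Loops, parallel tracks and rungs inside the lumen are false. Tally false internal junctions, duplicate markers, traced artifacts and missed branches separately.

For identical regions, calculate automated/manual and plot manual minus automated against their mean, separately for junctions and length. A downward trend means subtracting a constant will not help.

If false junctions are common or differ between groups, count manually, retrain, or report validated length. Counts can be roughly tenfold too high in skinfold chambers, but that evidence is thin, so measure the error in your own windows.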